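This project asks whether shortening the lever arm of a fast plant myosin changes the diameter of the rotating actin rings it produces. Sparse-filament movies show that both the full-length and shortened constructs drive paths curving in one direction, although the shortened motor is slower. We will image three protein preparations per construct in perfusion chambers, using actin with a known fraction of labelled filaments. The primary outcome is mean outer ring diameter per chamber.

Rings arise when filaments, initially streaming along the perfusion axis, curve away and close into loops through collisions. Crowding appears to stabilise the streams. Loading extra actin to increase our sample would therefore yield fewer, later rings, and unequal loading could masquerade as a construct effect.

We will accordingly start both constructs at about 15 filaments/µm², near the onset of collective motion, with motor loading on the curvature plateau. Actin will be bound without ATP and washed. Density will be calculated for every chamber by dividing the tracer count by field area and labelled fraction, and reported beside diameter.

Because the target derives mainly from one myosin, a pilot will check it for each construct. Persistent streams will prompt lower loading and a wash check, whereas independent circling will prompt higher loading.

The fast construct will be recorded for 20 minutes from ATP addition and scored after ten. The slower one will be allowed up to 90 minutes. We will compare diameters only for stationary rings rotating in the direction of single-filament curvature, treating preparations as replicates.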